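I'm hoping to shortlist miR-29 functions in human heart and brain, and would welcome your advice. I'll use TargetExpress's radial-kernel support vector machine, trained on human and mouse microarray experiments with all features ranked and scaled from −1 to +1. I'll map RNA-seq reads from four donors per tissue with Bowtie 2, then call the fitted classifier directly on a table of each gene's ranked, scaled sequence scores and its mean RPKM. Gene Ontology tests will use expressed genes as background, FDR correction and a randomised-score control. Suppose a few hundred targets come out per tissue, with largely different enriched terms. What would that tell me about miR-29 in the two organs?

My first thought is whether a microarray-trained model can handle sequencing data. Ranking should largely take care of that, since the platforms order genes fairly similarly. But your table ranks and scales only the sequence scores. Expression goes in as raw RPKM, and calling the classifier directly skips the conversion.

Would that matter much? The model learned expression values between −1 and +1, whereas RPKM runs into the thousands. An RPKM of 1 would look like the most abundant training transcript, and a silent gene would look average. A radial kernel decays with distance, so well-expressed genes would lie far from every support vector and receive essentially the same score, whatever their miR-29 sites.

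The lists would then largely reflect which genes fall in particular RPKM ranges. Those genes differ between heart and brain, so different enriched terms could easily follow, and neither FDR correction nor randomised scores would repair the predictions.

Rank and scale expression within each tissue exactly as in training, then rerun. Until then, the contrast tells you nothing dependable about miR-29.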